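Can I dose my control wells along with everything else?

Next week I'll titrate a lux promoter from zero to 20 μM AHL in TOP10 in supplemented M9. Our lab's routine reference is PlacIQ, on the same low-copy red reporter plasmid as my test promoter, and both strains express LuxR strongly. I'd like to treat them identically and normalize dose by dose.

Yes, you can. Identical dosing causes trouble when the reference is one that LuxR and AHL together repress, notably J23101, which loses about three quarters of its activity at 20 μM and so inflates the ratio. Yours is PlacIQ, which is unaffected at that dose in the strain, medium and reporter setup you describe.

Calculate (dF/dt)/OD from background-corrected fluorescence and optical density, averaged through exponential phase. Go ahead and divide test by reference at each dose, reporting the values relative to PlacIQ with LuxR and matched AHL.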